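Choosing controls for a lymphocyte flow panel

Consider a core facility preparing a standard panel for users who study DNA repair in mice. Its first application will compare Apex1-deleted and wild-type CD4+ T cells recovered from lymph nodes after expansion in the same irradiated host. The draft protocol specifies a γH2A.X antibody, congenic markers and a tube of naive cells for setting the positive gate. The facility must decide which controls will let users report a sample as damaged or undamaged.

A naive control alone cannot support that decision. Healthy proliferating CD4+ cells are strongly γH2A.X-positive, so a gate set on naive cells will flag nearly all of an activated culture. A weak signal is no assurance either: Apex1-deleted cells in lymph nodes can stain below wild-type cells while their abasic sites and apoptosis increase.

Include three staining references. Naive wild-type cells show the resting level. Wild-type cells activated for two days show the healthy activated level, which is several times brighter. Co-transferred wild-type cells provide the comparison within each host.

Laboratories disagree on the direction of the genotype difference, so check it locally. Add viability, division and DNA dyes, and compare live cells early and late, before and after matching for division and DNA content.

The most important addition is a direct lesion assay. On day 5, sort each genotype by division number and quantify abasic sites with an aldehyde-reactive probe. Measure annexin V and cleaved caspase-3 in parallel. Write the protocol so that the damage call rests on abasic sites, with staining intensity reported separately.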